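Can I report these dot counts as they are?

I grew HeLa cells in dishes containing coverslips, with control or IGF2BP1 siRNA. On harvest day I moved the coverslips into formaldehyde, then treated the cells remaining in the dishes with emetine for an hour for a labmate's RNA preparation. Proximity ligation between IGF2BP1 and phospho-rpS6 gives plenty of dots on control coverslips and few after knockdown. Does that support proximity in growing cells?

Dots form where two antibody targets lay close together when the cells were fixed. If living cells first receive emetine or long, high-dose cycloheximide, a regulator's signal can fall, alongside the eIF2α phosphorylation that marks initiation arrest. Your coverslips were already in fixative when the emetine went into the dishes, so it cannot have affected them. Go ahead and subtract the mean knockdown count per cell from the control mean, then report the difference across independent cultures. It supports proximity to phospho-rpS6 during growth, though it does not establish direct binding.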